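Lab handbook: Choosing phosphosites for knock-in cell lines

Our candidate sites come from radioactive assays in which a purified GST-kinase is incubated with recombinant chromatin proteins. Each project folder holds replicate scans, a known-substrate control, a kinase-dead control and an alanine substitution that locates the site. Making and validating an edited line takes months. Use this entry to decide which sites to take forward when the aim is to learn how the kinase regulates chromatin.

Before ordering editing reagents, confirm that the kinase modifies each site without GST. A fusion preparation can reproducibly label additional proteins, so even the brightest band could send you after the wrong site. Nothing in the folder excludes this. The known substrate demonstrates activity, the alanine mutant locates the phosphate, and the dead kinase loses tag-enabled activity along with everything else. Papers using the same fusion may share the problem.

1. Prepare cleaved and mock-treated enzyme from one batch, removing free tag and protease from the cleaved portion. A shared source keeps batch variation out of this decisive comparison.
2. Examine both on a stained gel. Leftover fusion could sustain a misleading signal, and degradation could erase a real one.
3. Obtain a small-tagged version, ideally also from a second host. This gives a check that does not rely on digestion.
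4. Assay all forms on every candidate and the known substrate. Match molar concentrations, times and exposures so that the lanes are comparable.
5. Titrate the enzyme, because saturation hides differences. In the linear range, divide each background-corrected candidate signal by the corrected known-substrate signal. This distinguishes changed specificity from weaker enzyme.
6. Titrate any other kinase known to modify the site, and test native substrate, such as nucleosomes for a histone. Feeble activity confined to a free subunit is a poor basis for months of editing.
7. Advance sites whose ratios are similar across forms and whose kinase-dead lanes are blank, recording their relative efficiencies. Set aside sites that alone lose labelling on cleavage, because these depend on the tagged preparation. If the known substrate also goes blank, remake the enzyme before deciding.

How often tags mislead is unknown, so test candidates before discarding them. Record the detection method and substrate form for negatives, since either can change the outcome. Passing these checks justifies a cell experiment but does not establish a cellular role.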